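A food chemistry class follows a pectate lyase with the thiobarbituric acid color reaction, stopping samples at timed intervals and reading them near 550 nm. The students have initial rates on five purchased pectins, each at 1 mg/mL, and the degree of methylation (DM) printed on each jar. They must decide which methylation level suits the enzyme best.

**1. Why can't the fastest pectin settle the question?**

The jars also differ in chain length, which can predict lyase activity better than DM does, whatever the detection method. A fragmented, highly methylated product can mimic a liking for methyl esters. This link is correlational and some enzymes lack it, so the class must check theirs.

**2. How can the students separate the two properties?**

They should measure number-average molecular weight (Mn) by size-exclusion chromatography against pullulan, and DM as moles of saponification-released methanol per 100 moles of galacturonic acid. With five pectins, they should compare only those of similar size. With about fifteen, they can regress rate on standardized DM, its square, Mn, galacturonic acid content and acetylation.

**3. Will the ranking hold at another concentration?

It may vanish or reverse, because methylation often moves Km much more than Vmax. They should assay three similarly long pectins near 0, 55 and 80% DM at 0.01–2 mg/mL, fit v = Vmax·S/(Km + S), where S is concentration, and compare Km and Vmax/Km.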